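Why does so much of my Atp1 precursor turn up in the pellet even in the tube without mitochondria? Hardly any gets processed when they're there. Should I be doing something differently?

Most likely your Atp1 is aggregating, so it pellets on its own and little remains competent for import. Sticking to the tube wall is the other possibility. To distinguish them, incubate precursor in import buffer without mitochondria, move it to a fresh tube, spin, and recover material from both tubes with sample buffer. Signal in the new pellet means aggregates, while signal left in the first tube means adsorption, which low-binding tubes and fatty acid-free BSA should reduce.

Assuming you translate in reticulocyte lysate, use it fresh, without freezing or ammonium sulfate precipitation. Keep it undiluted until import, since lysate chaperones help keep precursors soluble and some aggregate within minutes in buffer. Clear it at about 100,000 g for 15 minutes at 4 °C to remove ribosomes and aggregates, and add the supernatant last to prewarmed mitochondria, at 5 to 10% of the reaction volume. Import at 25 °C for 2, 5, 10 and 20 minutes. If the clearing spin takes most of the precursor, translate for less time at 25 to 30 °C.

Poor energisation could also explain the weak processing, though not the pellet. Include 2 mM ATP, 2 mM NADH and creatine phosphate with creatine kinase, since Atp1 needs both membrane potential and ATP. Run Su9-DHFR alongside. If that imports well, concentrate on the precursor, and if it fails too, try fresh NADH and another batch of mitochondria.

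If Atp1 still aggregates, precipitate it with ammonium sulfate, dissolve it in 8 M urea with 10 mM DTT, and dilute it at least 20-fold straight into the reaction with mitochondria already present. The same direct dilution matters if you are using recombinant protein, which can aggregate within seconds in buffer alone. For lysate-made precursors with strong presequences, this treatment can lower import, probably by removing bound targeting factors. Atp1 could go either way, so compare treated and untreated portions of one translation and keep whichever gives more imported protein.

For the readout, treat with 50 µg/ml proteinase K for 15 minutes on ice, stop with 2 mM PMSF, and change tubes before the final spin. Count only the protected mature band that disappears with valinomycin, and keep the tube without mitochondria, because aggregates can partly resist protease.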